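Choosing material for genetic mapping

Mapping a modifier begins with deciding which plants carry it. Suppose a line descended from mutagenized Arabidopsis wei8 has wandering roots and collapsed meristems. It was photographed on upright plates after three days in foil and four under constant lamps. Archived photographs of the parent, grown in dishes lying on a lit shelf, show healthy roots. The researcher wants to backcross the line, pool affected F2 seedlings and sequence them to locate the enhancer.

The severity of wei8 depends heavily on plate orientation and light history. Its roots look nearly normal on horizontal plates in constant light. Grown vertically for three dark days and four light days, the single mutant shows strongly impaired gravitropism and meristem degeneration, defects usually attributed to wei8 tar2. These photographs therefore do not establish that an enhancer exists, and sequencing might find no linked region.

Before crossing, sow wild type, unmutagenized wei8 and the candidate together on replicate plates. After stratification and a germination light pulse, keep them vertical at about 22°C for three days in darkness and four in continuous light. Measure each root's downward displacement divided by its length, and count degenerated meristems after propidium iodide staining. Include a milder, horizontal set, since severe parental defects could obscure further enhancement.

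Proceed to mapping only if the candidate is reproducibly worse than its parent under identical conditions, and score the F2 under those conditions. The vertical effect rests mainly on images from one laboratory, so measure its frequency in the parent before setting a threshold for pooling.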